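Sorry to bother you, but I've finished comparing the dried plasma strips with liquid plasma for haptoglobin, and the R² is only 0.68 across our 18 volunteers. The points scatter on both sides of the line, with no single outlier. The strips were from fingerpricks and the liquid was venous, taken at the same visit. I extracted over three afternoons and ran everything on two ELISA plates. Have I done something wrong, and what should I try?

Probably not. An R² of 0.68 is plausible for a first comparison, and my best bet is that the amount of plasma recovered varies between strips. Check these in order:

1. Plasma content changes with drop size, hematocrit and cutting. On glass-fiber lateral-flow strips, the first 5 mm beyond the red cells can yield nearly twice as much protein per area as the rest, so take one piece from about 5 to 20 mm, checking that window on consecutive sections of a few spare strips. Measure total protein or albumin in the leftover extracts and liquid plasma, then compare haptoglobin ratios. If agreement improves, normalize routinely and load a fixed volume from a capillary tube.
2. Extraction days or plates may differ. Color your residuals by afternoon and plate, which is free and worth doing today. If they cluster, rerun each person's pair on the same plate, in duplicate, with a shared control. Keep extraction volume, time and shaking fixed.
3. Fingerpricks can introduce tissue fluid and hemolysis, and hemoglobin binding affects some haptoglobin ELISAs. Look for pink extracts. Next time, warm the hand, wipe away the first drop and avoid squeezing.

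Also make a Bland-Altman plot of percentage differences, since a narrow concentration range lowers R² even when agreement is good. Haptoglobin needs large dilutions, so make them in steps, pipetting at least 10 µL.

If it's still unclear, load five replicate strips with venous blood from each of three donors and extract them together. A CV above about 15% points to the strips or processing, while tight replicates that track liquid plasma implicate fingerprick collection.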